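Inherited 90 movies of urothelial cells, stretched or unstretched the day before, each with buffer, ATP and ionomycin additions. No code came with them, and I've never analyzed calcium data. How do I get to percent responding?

I'd extract one trace per cell in Fiji, then use R to calculate the percentage of ionomycin-positive cells that respond to ATP. First, find the dye, frame interval, addition times and which culture each movie came from, using the metadata or the original notebook.

Work through these steps on three or four movies before batching the rest:

- Open each movie with Bio-Formats and check for movement, registering it if cells drift.
- Outline cells on an average image of the ionomycin frames. Cellpose will save days over drawing by hand, but check its outlines.
- Export mean intensities with Multi Measure in the ROI Manager, and subtract a cell-free background.
- Divide each trace by its initial baseline to get F/F0. For Fura-2, use the 340/380 ratio instead.
- Measure each addition's peak rise above the level just before it. Use equal windows for buffer and ATP, say 60 seconds, ending before the next addition.
- Keep cells whose ionomycin signal clearly exceeds their initial baseline, since they are loaded and able to report calcium.
- Call a cell a responder if its ATP rise exceeds both three baseline standard deviations and that movie's buffer cutoff (mean + 3 SD of its buffer rises).

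Check buffer responses by group, because urothelial cells are mechanosensitive and prior stretch could change their reaction to pipetting. Real buffer responses inflate the cutoff and hide ATP responders, so cap it at one fixed value above the buffer noise in unstretched movies but below clear ATP responses. This only works if noise and responses separate, so check that nearby caps give the same conclusion. Report the percentage whose buffer rise exceeds the cap separately. If those cells are common, also compare groups without them, since their apparent ATP response may be mechanical.

Inspect about 50 scored traces blind to treatment, then fix the rule for all 90 movies.

Calculate the percentage per movie, then average within each independent culture and condition. Cultures are your n, with a paired test if each was split between conditions. Save amplitudes as well, because ATP may activate nearly every cell, leaving response size as the more informative comparison.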